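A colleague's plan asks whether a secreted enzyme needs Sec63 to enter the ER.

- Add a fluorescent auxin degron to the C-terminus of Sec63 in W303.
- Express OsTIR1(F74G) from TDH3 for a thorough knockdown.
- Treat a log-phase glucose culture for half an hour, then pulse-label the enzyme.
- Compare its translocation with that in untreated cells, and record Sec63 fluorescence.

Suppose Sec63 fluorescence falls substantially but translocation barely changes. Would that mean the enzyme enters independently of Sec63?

**Review:** That conclusion would be premature, and the receptor promoter is the first thing to change. TDH3 does not give a more thorough knockdown, because OsTIR1(F74G) is already non-limiting with the moderate ADH1 promoter. For Sec63, TDH3 actually leaves a larger fraction of the starting protein. Why it does so is uncertain.

Strong expression can also increase target loss before auxin is added. The plan could therefore compare untreated cells that are already short of Sec63 with treated cells that retain enough to support translocation. A real dependence might then produce little difference.

I recommend the following revision.

1. Integrate a single copy of OsTIR1(F74G) under the shortened ADH1 promoter, about 700 bp long. Use mIAA7-mNeonGreen on the C-terminus of Sec63, which faces the cytosol.

2. Induce with 0.5 µM adamantyl-auxin. Expect this setup to remove about 90% of Sec63 in 30 minutes and over 95% in 60, with some basal loss.

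3. Measure fluorescence at 0, 30, 60 and 120 minutes, including a tagged strain without receptor. If the TDH3 strain is already made, run it alongside.

4. Subtract untagged-cell background and divide every signal by the corrected no-receptor signal. Time zero shows how much Sec63 the untreated control retains.

5. Compare the endpoints. A higher value with TDH3 is a real penalty, and an equal value from a lower start means it only adds basal loss. TDH3 would be justified only by less Sec63 at labeling time with acceptable basal loss.

6. Pulse-label at 60 minutes. Include the no-receptor strain as a reference and a known Sec63-dependent substrate as a positive control.

If the control substrate is blocked while the enzyme still enters the ER, the result supports little or no requirement for Sec63. If both enter normally, the depletion has not tested the question. Rebuild with ADH1, and judge the enzyme at a time when the control substrate is blocked.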